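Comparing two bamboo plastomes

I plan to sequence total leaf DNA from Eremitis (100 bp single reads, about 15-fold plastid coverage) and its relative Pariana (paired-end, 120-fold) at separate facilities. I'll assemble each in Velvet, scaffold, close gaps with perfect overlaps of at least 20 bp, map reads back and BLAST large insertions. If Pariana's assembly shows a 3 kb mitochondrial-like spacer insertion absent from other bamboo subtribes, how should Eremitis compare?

Eremitis will probably carry a related insertion in the same spacer, since the genera are close relatives and could have inherited one transfer. Could mitochondrial reads in total DNA have been misjoined to plastid sequence instead? Leaf plastomes usually outnumber mitochondrial genomes by roughly tenfold or more, so at 15-fold plastid coverage, Eremitis mitochondrial reads would be too sparse to assemble well. In Pariana, a false join would show a sharp drop in depth and poor read-pair support when you map back. The same false junctions arising in independent assemblies is less plausible still. Expect a shared insertion at ordinary plastid depth, perhaps differing in length, consistent with transfer before the genera diverged.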